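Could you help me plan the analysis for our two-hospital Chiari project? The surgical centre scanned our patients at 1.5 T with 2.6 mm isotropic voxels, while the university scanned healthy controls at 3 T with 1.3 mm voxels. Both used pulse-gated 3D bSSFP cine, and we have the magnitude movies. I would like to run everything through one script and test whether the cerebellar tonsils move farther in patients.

Magnitude movies record motion only as changing brightness, and a voxel containing both tonsil and cerebrospinal fluid can change brightness without the tonsil moving. Phase-based optical flow, which I would use here, can overestimate displacement beyond roughly 1.8 mm. Your patients could therefore look more mobile through voxel size alone, even with identical matrices and smoothing in millimetres.

1. Rescan patients at 1.3 mm, ideally on the university scanner. This matters most.
2. Pad images to a shared matrix, and extract local amplitude A and phase φ with a complex steerable pyramid.
3. Keep cardiac harmonics one to four of Δφ, and fit displacement u by minimizing Σ W·A²(∇φ·u − Δφ)². Start the Gaussian window W at σ = 6 mm, and report u in millimetres.
4. Before using any existing patient scans, image the same volunteers twice under each protocol. Judge the protocol difference against the repeat difference.

Support for this bias is only qualitative, and tissue mixing is its suspected cause, so I cannot offer a correction factor. Your present data cannot separate diagnosis from acquisition.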